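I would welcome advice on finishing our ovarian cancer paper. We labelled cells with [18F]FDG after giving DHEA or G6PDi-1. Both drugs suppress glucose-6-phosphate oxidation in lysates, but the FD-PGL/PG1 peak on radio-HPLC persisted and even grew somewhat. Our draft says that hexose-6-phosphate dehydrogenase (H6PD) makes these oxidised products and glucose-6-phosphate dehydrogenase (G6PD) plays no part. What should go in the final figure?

The customary argument excludes an enzyme when its inhibitors spare the product, but it assumes that inhibition carries over from glucose-6-phosphate to FDG metabolism. Both your drugs can boost uptake and FD-PGL/PG1 even when most of that peak depends on G6PD. Their agreement cannot establish H6PD as the source.

Build the figure around separate G6PD and H6PD knockdowns with a non-targeting control. Once blots of both proteins show selective depletion, at roughly three days, label for an hour in 1 g/L glucose. Extract in cold 3:1 methanol and buffered saline and repeat your chromatography. Counting peaks at least five times background, calculate:

Amount = (FD-PGL/PG1 area/total peak area) × uptake per cell.

Name whichever enzyme's depletion lowers the peak. You may lose around two thirds with G6PD knockdown and hardly any with H6PD knockdown.

Add a lysate panel comparing 30 mM FDG-6-phosphate with 30 mM glucose-6-phosphate, each with and without drug, using 0.6 mM NADP+ at 340 nm.

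This expectation rests on little evidence and other groups' findings vary, so let your own knockdowns decide the wording.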